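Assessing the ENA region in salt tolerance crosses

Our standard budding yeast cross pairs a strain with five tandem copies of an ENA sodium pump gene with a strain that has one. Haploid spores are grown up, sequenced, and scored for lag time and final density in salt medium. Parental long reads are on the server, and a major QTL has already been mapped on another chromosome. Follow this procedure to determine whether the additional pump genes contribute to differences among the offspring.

Base the answer on each offspring's measured copy number. A linkage scan follows ancestry, and an array can change size while its flanks stay the same, leaving a real effect without a peak. Steps 1 and 4 matter most.

1. Count copies in every scored offspring, using the assayed culture where possible. Divide mean deduplicated depth across one repeat unit by mean depth in single-copy flanks. Align to a reference containing one unit so that reads are not split among repeats.

2. Graph counts by flanking haplotype and compute f = (difference between offspring class means)/(difference between parents). For a linear effect, the scan's required sample size rises by about 1/f², so retaining a third of the contrast costs ninefold. Depth is a culture average, so also inspect subclones and parental reads spanning the array.

3. Make a table of counts against major-QTL allele, and score all available combinations. Nearly empty cells show where conclusions will be weak.

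4. Fit trait = a + b × copies + c × G + d × copies × G, with the major-QTL allele G coded 0 or 1. Give confidence intervals for b and b + d, the slopes in the two backgrounds. Model lag and density separately, since they may respond in different backgrounds. Also treat copies as categories to reveal saturation.

5. Rerun the model using only offspring with the five-copy parent's haplotype. They share nearby variants, so a remaining slope points to dosage.

6. Verify with otherwise identical clones of different counts, remeasured during the experiment. Include one with a single copy in the responsive background, because three and five copies may perform alike.

Report little effect only when these tests rule out a meaningful one. If counts match the parents throughout, the usual scan suffices for the average effect. Evidence on how often arrays change, and whether in meiosis or culture, is thin, so perform step 2 for every cross.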